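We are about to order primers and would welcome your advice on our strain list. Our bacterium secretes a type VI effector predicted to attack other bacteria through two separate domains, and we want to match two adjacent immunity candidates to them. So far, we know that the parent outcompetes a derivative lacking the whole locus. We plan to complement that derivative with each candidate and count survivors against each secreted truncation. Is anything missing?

Survivor counts reflect the prey's susceptibility as well as the domain's activity. Your derivative could resist one functional domain without any immunity gene, concealing that entire pair. Nobody knows how common this is, so add a second species that is sensitive to both domains when they are expressed in the right compartment.

Deliver your truncations from a secretion-competent attacker with its native antibacterial effectors removed, or their killing will obscure yours. Give both prey vector, either candidate or both, and assign each domain to the gene that specifically prevents its killing.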